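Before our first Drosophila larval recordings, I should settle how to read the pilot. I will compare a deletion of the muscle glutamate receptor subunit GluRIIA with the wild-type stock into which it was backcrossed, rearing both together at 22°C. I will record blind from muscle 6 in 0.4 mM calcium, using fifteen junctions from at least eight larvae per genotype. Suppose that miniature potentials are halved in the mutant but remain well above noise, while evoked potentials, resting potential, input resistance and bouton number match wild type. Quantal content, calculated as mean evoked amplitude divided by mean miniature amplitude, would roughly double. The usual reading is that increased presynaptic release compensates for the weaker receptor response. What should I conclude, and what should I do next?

Let's start with what that doubling contains. You would have an unchanged evoked response divided by a halved miniature, so quantal content adds no independent observation. Could those same two measurements arise with no extra release?

A leakier muscle could shrink the miniatures, but input resistance and resting potential match. Losing small events in noise would inflate the mutant mean and understate the doubling, and yours are well resolved anyway. Nonlinear summation affects the absolute estimate, but equal evoked amplitudes from equal resting potentials need about the same correction. Backcrossing, shared rearing and matching bouton counts make background or overgrowth unlikely explanations.

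The assumption I can't clear is that spontaneous events represent the quanta released by a stimulus. I know, as a feature of this junction, that active zones differ in their preference for spontaneous and evoked release, and that muscle 6 receives two motor inputs. If the deletion mainly weakened sites supplying the miniatures and spared those carrying the evoked response, you would get your exact result with release unchanged. More junctions and blind analysis would only measure that ratio more precisely.

I think this is the less likely explanation, because GluRIIA is widely distributed across these synapses and compensation is the established behaviour of the mutant. Still, your pilot alone cannot separate the two, and doing so needs a measure of release that avoids dividing by miniature size.

Counting failures provides one on the same rig. At calcium low enough for many stimuli to release nothing, the natural logarithm of trials divided by failures estimates quantal content, assuming roughly Poisson release. Real compensation predicts fewer failures in the mutant, whereas selectively smaller miniatures predict no change. Since your mutant quanta stand clear of noise, the scoring should be feasible.

So conclude, with good confidence, that evoked transmission is maintained despite smaller miniatures and that increased release is the probable reason. Run the pilot as designed, then compare failure rates in both genotypes at the same low calcium concentration.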